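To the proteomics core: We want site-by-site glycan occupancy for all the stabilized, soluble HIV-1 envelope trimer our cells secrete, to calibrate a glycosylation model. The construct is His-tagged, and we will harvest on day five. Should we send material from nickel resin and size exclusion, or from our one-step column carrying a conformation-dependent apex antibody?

Your model describes a whole population, but one route admits molecules by shape. Whenever recovery tracks the property being measured, what you keep misrepresents what you had. Isolating mitochondria from parkin-deficient flies hides a damage mark, probably because damaged organelles end up in discarded fractions.

Your antibody may likewise pass over trimers missing glycans, possibly because they fold poorly, and your model would overrate glycosylation.

Please send the nickel-purified trimer peak from at least two independent productions, checked on a native gel. Evidence is limited, but antibody capture can inflate occupancy by 20 percentage points or more, even far from the epitope. Keep the size exclusion step, since nickel also collects monomers and dimers.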